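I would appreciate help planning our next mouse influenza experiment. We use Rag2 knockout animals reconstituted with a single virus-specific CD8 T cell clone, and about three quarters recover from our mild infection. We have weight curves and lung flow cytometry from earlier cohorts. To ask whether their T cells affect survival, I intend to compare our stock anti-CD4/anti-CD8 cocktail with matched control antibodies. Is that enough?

Use the two-arm comparison you propose. A cocktail can mislead in animals that carry both subsets, because removing one may leave the other to cause injury, while removing both hides that harm. Findings on this vary among models, so check it with individual antibodies if you later use mice with both populations. Your Rag2 knockouts make no mature T cells of their own and received only a CD8 clone. They have no CD4 T cell response to unbalance, and extra arms would spend mice without separating anything.

Give all recipients the same cell preparation and assign them randomly to cocktail or control. Choose numbers for 80% power to detect the smallest worthwhile change from your usual survival. Confirm in a few spare animals that the clone has disappeared from the lungs, and continue dosing through recovery.

Analyze survival with a two-sided log-rank test at 0.05. Record weight each day and measure lung virus in survivors after about three weeks. If survival looks similar, inspect its confidence interval and those recovery measures before calling the clone dispensable.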